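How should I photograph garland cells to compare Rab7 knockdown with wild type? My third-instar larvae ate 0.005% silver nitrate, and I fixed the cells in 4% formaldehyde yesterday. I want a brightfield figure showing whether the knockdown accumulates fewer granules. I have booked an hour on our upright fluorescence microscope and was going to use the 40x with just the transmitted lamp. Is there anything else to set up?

Pictures taken straight away could understate wild-type accumulation and hide your phenotype, because silver inclusions may be only faintly yellow. Ultraviolet light makes them permanently brown, so use it on purpose.

Focus in brightfield, switch to the DAPI cube, and open the warmed-up mercury lamp's shutter for 10 seconds. Then return to brightfield and photograph. Give every cluster of both genotypes exactly that dose, even blank-looking ones, with unchanged optics and camera settings. Ten seconds is only a working value, so check on a spare wild-type sample that darkening has finished by then.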